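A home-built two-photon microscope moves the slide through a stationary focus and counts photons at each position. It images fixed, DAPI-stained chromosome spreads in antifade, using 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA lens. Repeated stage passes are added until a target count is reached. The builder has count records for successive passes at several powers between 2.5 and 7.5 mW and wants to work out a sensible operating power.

At power P, each pass yields S = aP^s photons and bleaches at rate k = cP^b, where a and c are constants. Absorbing two photons does not fix b, because destruction also depends on what happens to the excited dye.

While fading is slight, collecting C photons takes N = C/S passes. Exponential decay removes a fraction 1 − exp(−kN), so the relevant dose is kN = C(k/S), proportional to P^(b−s). Multiplying power by r therefore multiplies dose by r^(b−s), whether the beam or the stage moves.

Assuming b = 3 and s = 2 makes tripled power cost triple the dose. For mounted DAPI here, however, expect 1 < b ≤ 2 and s ≈ 1.7. Fading then accelerates 3–9 times, passes fall up to 6.5-fold, and dose changes by only 0.5–1.4 times.

Because that range is thinly supported, assume its top until you have fitted log k and log S against log P, using drift-corrected records from fresh fields at three or more powers. Saturation above about 7 mW breaks the signal law, so choose the fastest acceptable power from measured k/S and inspect matched-count images for damage.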